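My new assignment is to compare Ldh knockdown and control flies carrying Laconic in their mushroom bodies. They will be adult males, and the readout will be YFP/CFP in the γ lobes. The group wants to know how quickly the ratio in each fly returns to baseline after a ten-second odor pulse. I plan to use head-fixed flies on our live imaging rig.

Do I need the rig? It is unnecessary effort when the question is simply which genotype has more lactate in its mushroom bodies, because Laconic still reports that after brief cold fixation. Here, though, I need a recovery time from each fly. That means following one lobe before, during and after the odor, and a fixed brain gives no dynamics. Live imaging is the right choice. I will record YFP/CFP through the pulse and the recovery, measure each fly's time to return to baseline, and compare those times between genotypes.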